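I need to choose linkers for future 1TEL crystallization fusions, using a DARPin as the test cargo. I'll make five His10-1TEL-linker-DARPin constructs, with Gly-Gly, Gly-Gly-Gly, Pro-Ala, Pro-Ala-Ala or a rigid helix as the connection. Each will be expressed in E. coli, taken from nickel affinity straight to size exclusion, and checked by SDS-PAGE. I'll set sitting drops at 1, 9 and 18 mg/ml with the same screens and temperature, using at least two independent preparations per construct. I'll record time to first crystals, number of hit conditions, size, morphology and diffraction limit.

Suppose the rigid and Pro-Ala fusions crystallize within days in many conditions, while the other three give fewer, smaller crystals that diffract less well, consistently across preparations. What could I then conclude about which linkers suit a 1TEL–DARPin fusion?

A 1TEL fusion crystallizes by forming helical polymers with six subunits per turn, whose outward-facing cargo makes the contacts between polymers. A rigid helix largely sets the DARPin's orientation in advance, and a short Pro-Ala linker restricts it. Longer or more flexible linkers depend more on the DARPin settling into a consistent docked position against the polymer.

Nothing in this purification removes the His10 tag. Every subunit therefore carries a disordered tail, roughly 3 nm or more when extended, which is comparable to the dimensions of the DARPin. Six such tails per turn could occupy docking surfaces or the spaces between polymers. They also gain positive charge in the mildly acidic conditions that favour 1TEL polymerization.

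Having the same tag on all five constructs would control for this if it hindered them equally. However, a cargo that must find its docking site is likely to be more vulnerable than one already held in place. Nucleation is very sensitive to small changes in contact energy, so modest interference could turn many hits into a few poor crystals. That is the size and direction of the supposed difference. Flexibility has its own entropic cost and could produce the same ranking, but independent preparations cannot distinguish these explanations because each retains the tag.

The supported conclusion is that the rigid helix and Pro-Ala work well, and are the best of these five with His10 attached. The result would not show that Gly-Gly, Gly-Gly-Gly or Pro-Ala-Ala are inherently unsuitable. Removing the tag is likely to improve at least some of them and narrow the gap, although any change in order needs a test. Before discarding them, the constructs should be compared with and without the tag, for example using cleavable His10-SUMO followed by reverse nickel affinity and size exclusion, in the same screens. Rigid and Pro-Ala remain sensible first choices for this DARPin, while other cargoes may prefer different linkers.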